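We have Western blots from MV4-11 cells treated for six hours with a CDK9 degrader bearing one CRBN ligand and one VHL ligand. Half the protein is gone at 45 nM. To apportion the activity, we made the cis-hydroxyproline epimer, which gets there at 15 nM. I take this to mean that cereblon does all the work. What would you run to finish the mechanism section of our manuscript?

Your control lost a ligase and became three times more potent, which hints that more of it is available inside cells. With CRBN still working, that advantage could mask a sizable role for VHL.

Base the section on the parent alone, comparing its potency and rate in wild-type and VHL-knockout MV4-11 cells. Call VHL dispensable only if neither changes.

To examine exposure, measure each compound's CRBN tracer displacement in intact cells around six hours and in lysate. Equal lysate IC50s with a smaller intact-to-lysate IC50 ratio for the epimer would support greater availability.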